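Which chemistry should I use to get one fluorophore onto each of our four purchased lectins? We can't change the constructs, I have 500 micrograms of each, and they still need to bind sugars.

I'd use a sulfonated NHS ester dye, such as Alexa Fluor 488 or 647, and aim for an average of one per lectin. Many lectins are oligomeric or have blocked N-termini, so even N-terminal chemistry wouldn't guarantee exactly one.

1. Exchange each into 50 mM HEPES, 150 mM NaCl, pH 8, at about 2 mg/mL, removing any Tris or glycine. Include 0.1 mM calcium and manganese in the final buffer for lectins that need them.
2. Add 100 mM of the appropriate competing sugar to protect the binding site, avoiding sugars with free amines.
3. Treat 100 µg with three equivalents of dye per assembled lectin for one hour at room temperature in the dark. Dissolve the dye fresh in dry DMSO and keep the solvent below 5%.
4. Quench with 50 mM Tris and remove dye and sugar by dialysis or ultrafiltration. Avoid Sephadex, which binds lectins such as ConA.
5. Measure labeling by absorbance, correcting A280 for the dye, and adjust the ratio for the remainder.
6. Test binding to a known target with and without competing sugar.

This gives a mixture carrying mostly zero, one or two dyes, which is fine for staining or flow cytometry. For single-molecule counting, label to about 0.1 to 0.2 so that most fluorescent molecules carry one. If a lectin loses binding, try a 2-PCA dye on a free N-terminus or buy a validated conjugate.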